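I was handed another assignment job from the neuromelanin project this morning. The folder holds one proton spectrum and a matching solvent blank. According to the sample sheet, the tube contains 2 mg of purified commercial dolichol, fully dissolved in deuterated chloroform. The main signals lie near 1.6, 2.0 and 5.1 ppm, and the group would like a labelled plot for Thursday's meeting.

Do I need more than this one spectrum? I would for a neuromelanin extract, where the pigment barely dissolves and loose compounds from the pellet masquerade as its signals. That calls for repeated extraction and diffusion measurements. Here, though, a purified standard is entirely in solution, so no solid is feeding in disproportionate impurities. The blank is an adequate control. I will mark the solvent peaks, label 1.6 ppm as methyl, 2.0 ppm as allylic methylene and 5.1 ppm as olefinic protons, check the integrals, and send the plot.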